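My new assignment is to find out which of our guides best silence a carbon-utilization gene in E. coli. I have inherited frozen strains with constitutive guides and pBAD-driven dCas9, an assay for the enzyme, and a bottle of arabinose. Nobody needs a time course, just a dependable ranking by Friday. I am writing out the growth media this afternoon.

The bottle can stay on the shelf. The usual 0.2% arabinose can repress a catabolite-sensitive gene, erasing range that no matched control gives back, while pBAD leak alone can deliver about 100-fold knockdown. My default is thus the target's own inducer with no arabinose. That expectation rests on gusA, so I will first try a few promising guides, dividing no-guide activity by theirs. If they approach the uninduced baseline, I will screen the rest likewise. If all are weak, I will edge arabinose upward only while no-guide activity holds.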